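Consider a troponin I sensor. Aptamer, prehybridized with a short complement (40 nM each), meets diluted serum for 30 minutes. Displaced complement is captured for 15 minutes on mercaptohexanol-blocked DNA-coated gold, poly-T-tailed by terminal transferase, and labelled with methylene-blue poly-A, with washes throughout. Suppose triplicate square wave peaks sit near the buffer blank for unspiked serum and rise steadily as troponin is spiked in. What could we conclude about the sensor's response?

My first question is whether something other than troponin could produce these peaks. Serum proteins might loosen the complement from the aptamer, or stick to the gold and retain the methylene-blue label. To explain the result, though, that effect would have to grow with the spike. The serum background is the same in every sample and vastly exceeds the added troponin in total protein, yet unspiked serum reads near the buffer blank. Any signal from those proteins is therefore small here, as I would expect with dilution, mercaptohexanol blocking and washing.

I also wonder whether the amplification could run without a captured strand. Terminal transferase will tail any accessible 3′ hydroxyl, and some complement may leave the aptamer spontaneously. Both would contribute to the blank, however, and neither would track the troponin dose. Conversely, serum fouling or nucleases could reduce the signal, but the steady rise shows that enough DNA survives and enough surface remains accessible. Such losses might change the slope without changing the direction of the response.

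I would conclude that the sensor gives a concentration-dependent, signal-on response to troponin I in this diluted serum over the range tested, with little background from the serum itself. That fits the intended sequence, in which more troponin releases more complement, which yields more poly-T and binds more methylene blue. To turn peaks into concentrations, I would use standards in the same serum dilution, since a matching blank does not establish that the slopes in buffer and serum are equal.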